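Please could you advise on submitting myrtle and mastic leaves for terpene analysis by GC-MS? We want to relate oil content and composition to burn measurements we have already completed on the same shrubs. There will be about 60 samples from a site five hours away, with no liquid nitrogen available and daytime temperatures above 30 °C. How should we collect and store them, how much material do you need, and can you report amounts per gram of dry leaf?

Send the leaves whole, sealed and cold. You don't need liquid nitrogen, and we can report mg per g of dry leaf if you include a matched sample for moisture.

1. Collect about 5 g of fresh leaves per shrub, enough for repeat extractions. Match the leaf age, canopy position and, if possible, season of your burn samples, as oil content varies with all three.
2. Pick in the early morning without crushing the leaves, and seal them in glass vials with PTFE-lined caps. Plastic bags absorb terpenes.
3. Put the vials straight onto dry ice, in a vented cooler kept out of the passenger compartment. Otherwise, use plenty of ice packs, which are adequate for intact leaves for a day.
4. Freeze on return at −80 °C, or −20 °C for a few weeks, and deliver without thawing. Don't oven dry or freeze dry them, as both can lose monoterpenes.
5. Seal another 3 to 5 g per shrub separately, weigh it fresh, and dry it at 70 °C to constant mass for the conversion.

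I suggest solvent extraction with an internal standard, since headspace sampling mainly gives relative profiles. Compounds without authentic standards will be semi-quantitative. If you burned dried leaves, send some dried the same way, ideally leftovers, because they best represent what actually burned. Send two trial samples of each species first if you can, so we can set the dilutions.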